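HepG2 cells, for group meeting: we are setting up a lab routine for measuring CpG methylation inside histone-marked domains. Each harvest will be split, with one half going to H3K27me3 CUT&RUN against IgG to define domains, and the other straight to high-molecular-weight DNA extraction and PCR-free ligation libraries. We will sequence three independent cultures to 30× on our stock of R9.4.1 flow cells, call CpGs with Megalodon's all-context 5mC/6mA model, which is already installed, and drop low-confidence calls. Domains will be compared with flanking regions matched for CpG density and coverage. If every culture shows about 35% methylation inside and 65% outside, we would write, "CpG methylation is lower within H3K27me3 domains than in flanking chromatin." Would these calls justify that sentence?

The claim is a relative, regional one, so the issue is whether anything other than methylation could produce a 30-point gap that follows H3K27me3 boundaries.

The caller deserves the first look. An all-context 5mC/6mA model on R9.4.1 data can be less accurate at CpGs than a dedicated model, and nearby modified adenines could disturb cytosine calls. That would be serious if the domains had been marked with an adenine methyltransferase. Here they are defined by CUT&RUN on a separate half of the harvest, and the sequenced DNA is untreated. Endogenous 6mA in human DNA is far too scarce to matter at this scale, and PCR-free libraries preserve the native methylation.

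Ordinary calling errors remain, but both sets of regions are read in the same libraries by the same model. Shared false-positive and false-negative rates would compress a difference and shift the absolute percentages without reversing the direction. Sequence-dependent errors could differ between regions, yet matching CpG density limits the most relevant difference, and what remains would have to average 30 points over many thousands of varied sites. Discarding low-confidence calls faces a similar test. To turn equal methylation into 35% versus 65%, the filter's preference for methylated calls would have to differ about 3.4-fold between domains and their matched neighbours, which is implausible.

The model does not separate 5hmC from 5mC, but 5hmC is a small fraction of modified cytosine in cultured cancer lines and could not supply this gap. HepG2 copy-number changes could distort domain calling, though the IgG comparison, local flanks and coverage matching address that. Pooling CpGs across domains at 30× makes sampling noise small, and three independent cultures test reproducibility.

Finally, H3K27me3 domains might coincide with broad partially methylated regions, and the two assays read different cells from each harvest. Those points would limit a claim that the mark causes methylation loss, or that both features occur on the same molecule. The proposed sentence makes neither claim.

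I would approve the plan as it stands, with the existing flow cells and model. If all three cultures show the stated pattern, the calls justify writing that CpG methylation is lower within H3K27me3 domains than in flanking chromatin in these HepG2 cells.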